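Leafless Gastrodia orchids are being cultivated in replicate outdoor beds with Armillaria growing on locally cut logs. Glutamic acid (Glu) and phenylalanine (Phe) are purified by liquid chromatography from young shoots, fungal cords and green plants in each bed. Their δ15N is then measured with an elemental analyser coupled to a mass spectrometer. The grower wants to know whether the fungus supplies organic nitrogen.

Start with autotroph values G and P. The fungus carries approximately G + 6.5‰ and P − 0.7‰. The orchid leaves Glu nearly unchanged but adds x to Phe, provisionally 10–20‰.

Its Glu–Phe difference becomes (G − P) + 7.2 − x. Thus x cancels the fungal step, and the orchid looks autotrophic on any instrument.

Separate subtractions preserve both signals. For each compound, calculate orchid minus bed autotroph mean, and orchid minus fungus. Uptake is supported when the former is clearly positive for both and the latter is larger for Phe. The cords let you check x directly.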